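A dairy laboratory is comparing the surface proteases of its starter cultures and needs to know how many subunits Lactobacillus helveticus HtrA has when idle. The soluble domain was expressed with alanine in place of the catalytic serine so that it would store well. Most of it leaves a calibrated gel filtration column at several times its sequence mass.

This measurement describes the mutant. Replacing the serine can turn a monomeric HtrA into a larger assembly, and stripping out bound peptides leaves that substitution in place. Restore the serine, keeping the same tag and boundaries, and purify natively. Confirm that the protein is full length by SDS-PAGE and digests β-casein. Then size both versions at equal concentrations without substrate, and take the resting state from the wild type. A monomer is plausible for a Gram-positive ectodomain. Evidence for the mutation effect is narrow, so let this comparison show whether your enzyme is affected.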